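A hasty reader would conclude that Rev must bind itself to export any RNA, since its L95D mutant does neither. However, that substitution also disturbs the protein's localization to the nucleus, where its cargo waits.

Similarly, ATG2A mutants meant to stop lipid transfer between membranes can also weaken membrane tethering, so their failure overstates the case for transfer. Each supposedly selective change has a side effect.

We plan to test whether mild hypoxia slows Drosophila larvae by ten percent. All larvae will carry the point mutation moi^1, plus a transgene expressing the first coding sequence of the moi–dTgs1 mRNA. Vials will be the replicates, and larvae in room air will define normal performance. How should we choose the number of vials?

The calculation presumes that the mutation is selective, but one flaw in a common component can compromise everything using it.

| Alteration | Acknowledged loss | Additional loss |
|---|---|---|
| Rev L95D | Self-association | Localization |
| ATG2A mutant | Transfer | Tethering |
| moi^1 | Moi | About half of dTgs1 |

The last mechanism is unproven, but these larvae will start out slow. Extra vials would only measure an impaired baseline more precisely.

Because moi^1 depletes both products, first rescue with both coding sequences intact on a tubulin-driven genomic fragment. Verify dTgs1 with replicated westerns, and movement against background-matched wild type. Then calculate replication from that stock's mean and its variation between vials.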